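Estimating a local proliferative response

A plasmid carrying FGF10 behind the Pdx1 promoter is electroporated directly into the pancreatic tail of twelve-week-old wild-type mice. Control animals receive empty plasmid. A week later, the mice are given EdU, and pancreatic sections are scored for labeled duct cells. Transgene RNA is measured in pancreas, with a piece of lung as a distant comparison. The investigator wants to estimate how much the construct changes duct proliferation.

Begin with what could create a second source of growth factor. Suppose a related organ contains N early progenitors, of which a fraction c carry the construct and a fraction a of those activate it. If each leaves g expressing descendants, the final number of producing cells is

S = N × c × a × g.

Ordinarily, transient activity ends and g approaches zero. A progenitor-maintaining cargo can apparently raise g enough for even a small a to matter. That is the reason for examining every lung lobe in Pdx1-FGF10 founder embryos.

Here, the DNA entered the pancreas at twelve weeks of age. When the embryonic lung passed through its brief Pdx1 phase, c was zero, so S is zero whatever the value of g. A lobe-by-lobe survey is unnecessary, and the planned comparison is reasonable.

Proceed with the ordinary estimate. For each mouse, calculate L as EdU-positive duct cells divided by all duct cells counted. Subtract the control mean from the treated mean, and calculate a confidence interval with animals as replicates. Confirm pancreatic expression using DNase-treated RNA and no-RT controls.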